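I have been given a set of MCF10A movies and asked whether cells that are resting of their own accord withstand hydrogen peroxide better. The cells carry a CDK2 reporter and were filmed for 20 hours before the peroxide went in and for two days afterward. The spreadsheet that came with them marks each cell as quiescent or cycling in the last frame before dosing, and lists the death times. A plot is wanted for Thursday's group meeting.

Plotting those two labels could make real protection look like none. Peroxide can send cycling cells into quiescence, where they survive better while still counting as cycling. If four in five switch and gain full protection, only a fifth of the gap remains. So I'll read CDK2 through the remaining frames and plot survival separately for lineages that were already quiescent, converted or kept cycling. Since converting requires staying alive, I'll also compare survival from a fixed later time. Then I'll test whether p21 knockouts, which lack spontaneous quiescence, fare worse under peroxide, allowing for vehicle differences.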